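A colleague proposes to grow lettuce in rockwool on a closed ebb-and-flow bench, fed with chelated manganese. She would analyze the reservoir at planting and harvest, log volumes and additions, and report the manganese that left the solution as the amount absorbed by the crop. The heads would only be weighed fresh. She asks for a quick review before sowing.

Her calculation gives only an upper bound on uptake. In closed, aerated deep-water lettuce, about half the manganese supplied ends up in neither plants nor solution. Other systems range from no gap to over half, for reasons still unsettled, and any gap on her bench would be credited to the crop. She should dry a few whole plants, multiply each part's dry mass by its measured manganese concentration, and add the products, roots included. After subtracting the starting content of any sizable transplants, she should scale to the bench and report that figure.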